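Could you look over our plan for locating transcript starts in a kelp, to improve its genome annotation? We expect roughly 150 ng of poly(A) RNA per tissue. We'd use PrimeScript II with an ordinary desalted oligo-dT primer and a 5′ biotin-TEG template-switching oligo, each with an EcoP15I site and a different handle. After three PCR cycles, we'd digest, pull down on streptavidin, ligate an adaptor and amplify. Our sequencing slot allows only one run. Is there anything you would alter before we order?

The ordinary oligo-dT primer is what catches my eye. It makes sense to put the biotin only on the end you want to pull down, but with that design you should expect byproducts containing the oligo-dT primer's own sequence. Putting 5′ biotin-TEG on this primer suppresses them. That is working knowledge from the bench, without a measured effect size, and with only one run available I would build it in now.

Use both modified oligos at 1.2 µM in a 10 µl reverse transcription, at 42°C for an hour. Hydrolyze the RNA, then do your three cycles with the same modified oligo-dT primer and a biotin-TEG primer matching the switching oligo, each at 0.3 µM. Digest, capture and ligate as you planned.

Your pull-down can now include fragments from the poly(A) end, and your different handles let you deal with those. Run twelve cycles from the ligated adaptor and the switching oligo's handle, gel-purify the product with the length of both adaptors plus the tag, and sequence 25 bases from the ligated adaptor.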